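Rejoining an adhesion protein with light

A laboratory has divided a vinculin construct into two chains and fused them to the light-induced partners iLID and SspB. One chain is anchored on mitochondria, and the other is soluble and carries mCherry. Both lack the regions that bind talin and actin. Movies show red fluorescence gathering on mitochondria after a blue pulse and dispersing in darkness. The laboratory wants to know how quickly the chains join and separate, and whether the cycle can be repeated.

The first thing to establish about a split adhesion protein is whether force passes through the junction. When it does, ordinary binding behavior is a poor guide, because a dimer that binds well in solution may fail quickly under a few piconewtons. Rapid disconnection of such a link calls for a pair known to bear load, such as AsLOV2-Zdk2, which holds talin-scale forces for minutes in darkness and opens under weak 458 nm pulses.

Here the chains cannot bind talin or actin, and one is simply recruited from solution. The junction is not being pulled, so its mechanical strength does not matter. The existing pair and a standard recruitment analysis are appropriate.

1. Image mCherry at 561 nm, and record a baseline with blue light excluded.

2. Outline the mitochondria, preferably with a far-red marker, and select a nearby cytosolic region. Subtract background and calculate the mitochondrial-to-cytosolic ratio R in every frame.

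3. Apply the blue pulse, sampling fast enough to place several frames on the rise. Report the time taken to reach half of the full increase.

4. Fit the decline in darkness to R(t) = R₀ + A exp(−t/τ), where R₀ is the resting ratio and A is the light-induced increase. The half-time is τ ln 2. Inspect the residuals to confirm that one exponential is adequate.

5. Wait at least five time constants, repeat the pulse and compare A and τ across cycles.

6. Illuminate cells expressing only the soluble chain in the same way. They should show no recruitment.

7. Summarize cells with similar expression across independent preparations, since concentration affects both recruitment and binding in the dark.

The resulting times include photoswitching, binding and diffusion. They describe how quickly the unloaded chains come together and disperse in the cell, which is what the laboratory asked.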